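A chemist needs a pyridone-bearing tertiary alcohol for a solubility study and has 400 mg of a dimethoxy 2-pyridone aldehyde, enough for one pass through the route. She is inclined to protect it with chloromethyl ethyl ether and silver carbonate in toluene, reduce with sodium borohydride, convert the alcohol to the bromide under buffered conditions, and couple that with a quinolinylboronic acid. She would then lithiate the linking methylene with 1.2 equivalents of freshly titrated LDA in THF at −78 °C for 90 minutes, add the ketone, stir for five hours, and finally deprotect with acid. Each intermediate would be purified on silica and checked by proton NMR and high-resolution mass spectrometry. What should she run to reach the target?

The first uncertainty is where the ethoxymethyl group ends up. Oxygen and nitrogen can both take it, and neither exact mass nor the methylene proton singlet reliably separates the products. She therefore needs to ask how she will know the answer while she still has aldehyde left. An HSQC on a small trial would tell her, since that methylene carbon lies near 91 ppm on oxygen and around 75 ppm on nitrogen.

The choice of conditions rests on empirical knowledge that the usual silver rule would never suggest. With this reagent and ring, silver carbonate is likely to give the N-isomer, which risks complete failure at the ketone addition. Diisopropylethylamine in DMF tends to give mainly the O-ether, though the precedent is narrow.

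Her trial should use dry DMF at about 0.3 M, 2 equivalents of the amine and 3 of chloromethyl ethyl ether, for about 3 hours at room temperature. With oxygen attachment established, she should protect the remainder that way, remove the N-isomer on silica and complete the sequence.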